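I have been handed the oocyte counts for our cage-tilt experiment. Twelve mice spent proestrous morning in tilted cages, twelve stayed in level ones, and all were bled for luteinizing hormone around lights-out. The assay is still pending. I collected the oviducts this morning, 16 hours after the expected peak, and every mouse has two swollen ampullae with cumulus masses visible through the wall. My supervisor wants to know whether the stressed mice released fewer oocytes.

Is there any reason to go beyond the ampulla? There would be if one were unswollen or empty, because a stressed mouse may ovulate early and move her oocytes further down by morning. I would then have to search the whole oviduct before writing zero. Here, though, every ampulla holds a cumulus mass, which is what approximately normal timing produces. I will puncture both ampullae in buffered saline, count the oocytes, and compare the totals per mouse between groups. The ordinary count answers the question.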